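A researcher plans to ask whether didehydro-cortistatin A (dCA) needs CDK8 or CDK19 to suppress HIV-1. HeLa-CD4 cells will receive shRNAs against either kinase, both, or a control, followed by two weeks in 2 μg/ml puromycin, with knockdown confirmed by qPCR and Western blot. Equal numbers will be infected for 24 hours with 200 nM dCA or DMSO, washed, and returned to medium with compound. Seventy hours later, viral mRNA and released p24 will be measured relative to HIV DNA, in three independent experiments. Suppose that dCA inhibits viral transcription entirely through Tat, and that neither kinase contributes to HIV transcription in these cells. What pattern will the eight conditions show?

Let's draw four pairs of bars, for control, CDK8, CDK19 and double knockdown, each with DMSO or dCA. Viral mRNA and p24 divided by HIV DNA approximate output per template. That falls when Tat is blocked, but it could also fall if the cells are failing.

Could two weeks of knockdown plus four days of drug make them that sick? We'd need substantial damage to imitate strong Tat inhibition. CDK8 and CDK19 are largely dispensable for survival in HeLa-type cells, 200 nM dCA is well below its usual cytotoxic range, and all lines undergo the same selection. We also replate equal numbers, and normalizing to HIV DNA largely absorbs modest growth differences. A parallel viability reading would confirm this, but toxicity is unlikely to shape our bars.

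What about viral spread? Over 94 hours, dCA may reduce later rounds of infection and so lower HIV DNA too. That can make normalized inhibition smaller than the raw fall in p24, but it should do so equally in all four lines.

If dCA instead worked by inhibiting these kinases, we'd expect double knockdown to lower output in DMSO and leave less for the drug to suppress. Under our premise, neither happens.

So we expect four similarly high DMSO bars and four similarly low dCA bars, for both mRNA and p24. Knockdown alone changes little, and dCA gives about the same fold inhibition in every background, including the double knockdown.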